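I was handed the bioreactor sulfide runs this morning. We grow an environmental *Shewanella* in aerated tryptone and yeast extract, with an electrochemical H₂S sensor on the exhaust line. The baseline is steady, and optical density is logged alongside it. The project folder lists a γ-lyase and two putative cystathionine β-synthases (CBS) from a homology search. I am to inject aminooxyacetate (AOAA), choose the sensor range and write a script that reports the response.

My first thought was to script a search for a downward step. But the exhaust carries only the sulfide that the cells make and fail to reuse, so I need to know what those putative CBS proteins do.

I'll check their annotated reactions today. If they are CysK and CysM, they consume sulfide, and their pyridoxal phosphate makes them plausible AOAA targets. With the lyase still going, my trace should climb. All that yeast extract doesn't rule this out.

So I'll put the baseline low in the sensor's range and have the script report a signed change: treated H₂S per unit density divided by the untreated value, minus one. Airflow, stirring and pH must stay fixed. I'll start at 50 μM, run a vehicle injection separately, and then try higher doses, which might also hit the lyase. A true CBS could likewise pull the trace down.

I'm extrapolating from *S. oneidensis*, where CysK is only the likely target. I'll confirm any climb with methylene blue and request a cysK deletion and its complement. The deletion should start high and barely respond to AOAA.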